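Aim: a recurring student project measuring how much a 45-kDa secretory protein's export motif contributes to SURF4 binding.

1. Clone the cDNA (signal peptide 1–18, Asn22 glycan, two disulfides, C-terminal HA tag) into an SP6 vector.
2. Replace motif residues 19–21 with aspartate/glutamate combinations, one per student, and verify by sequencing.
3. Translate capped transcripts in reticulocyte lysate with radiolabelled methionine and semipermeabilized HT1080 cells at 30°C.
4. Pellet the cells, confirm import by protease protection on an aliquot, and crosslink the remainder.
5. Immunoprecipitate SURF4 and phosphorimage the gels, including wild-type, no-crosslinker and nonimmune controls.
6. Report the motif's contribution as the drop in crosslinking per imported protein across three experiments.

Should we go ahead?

A drop in crosslinking measures the motif's contribution only if the variants are otherwise comparable inside the ER. Differences in translation or import are largely handled by normalizing to protected protein, while the no-crosslinker and nonimmune controls address background recovery. Disulfide formation can be inefficient in lysate containing reducing agent, but that limitation should be similar across variants.

The position of the substitutions is more troubling. Residues 19–21 immediately follow the signal peptidase site, and SURF4 recognizes this kind of motif at the newly exposed amino terminus. Acidic residues are often tolerated there, but particular combinations could alter the efficiency or position of cleavage. An uncleaved protein would have its motif masked and might remain anchored in the membrane, changing crosslinking for a different reason. It would still be protected from protease and counted as imported.

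The same substitutions directly precede Asn22. They leave the glycosylation sequon intact, but neighbouring residues can affect its use (though results for acidic residues in this position differ between labs), and a retained signal peptide could hold it too close to the membrane for efficient modification. Gaining or losing a bulky glycan beside the motif could itself alter SURF4 access.

The planned gels might not reveal this. The signal peptide and glycan each contribute roughly 2 to 3 kDa, so uncleaved, unglycosylated protein could migrate almost exactly like the correctly processed form. Successive students could therefore reproduce a processing defect and report it as motif recognition.

Go ahead with one added precaution: verify each variant's processing before interpreting its crosslinking. Run the protected material with and without Endo H on a high-resolution gel, beside matching unglycosylated precursor and mature-length standards, and attribute a drop to the motif only where cleavage and glycosylation resemble wild type. Cleavage shifted by a residue or two would still escape detection. How many variants will be affected is uncertain, but it is quite clear that protease protection alone cannot exclude this risk.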